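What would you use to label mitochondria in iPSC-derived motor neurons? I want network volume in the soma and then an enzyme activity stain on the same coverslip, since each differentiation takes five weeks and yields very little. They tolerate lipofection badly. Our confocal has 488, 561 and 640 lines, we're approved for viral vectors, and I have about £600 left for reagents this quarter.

I'd use a lentivirus expressing matrix-targeted GFP from a synapsin promoter, or EF1α for young neurons. It is gentle and labels largely independently of membrane potential. An Addgene plasmid packaged in-house should fit within £600, but get a quote before considering ready-made particles.

Try MOIs of roughly 1, 3 and 5 on a few spare wells, change the medium next morning and allow 7 to 10 days. Choose the lowest dose that segments cleanly.

Image live at 488 nm with 0.2 to 0.3 µm z-steps on gridded coverslips, then stain unfixed and relocate the same somata in transmitted light. The order matters because fixation impairs SDH and COX activity, and their reaction products obscure fluorescence. Add solutions slowly, since motor neurons peel off easily, and check once that untransduced cells stain similarly.

If you can't package virus or have neurons ready now, MitoTracker Green at 50 to 100 nM for 20 to 30 minutes is cheap and labels every cell, though loading can vary with mitochondrial condition. However, it can lower SDH activity even after washing. That is uncertain in neurons at this dose, so first compare your enzyme stain in dyed and undyed wells. If they differ, measure volume and activity on sister coverslips, which gives only population averages. Keep to one label, as GFP and dye volumes can differ. Avoid TMRM for volume, because depolarised mitochondria would drop out of your mask.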